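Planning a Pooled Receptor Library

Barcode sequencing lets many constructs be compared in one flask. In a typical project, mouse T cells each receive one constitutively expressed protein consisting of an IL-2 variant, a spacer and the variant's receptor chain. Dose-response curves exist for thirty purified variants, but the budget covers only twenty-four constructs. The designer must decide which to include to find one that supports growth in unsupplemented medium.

Choose six selective variants spanning the potency range, including apparently inadequate ones, and give each four different spacers. Keeping only the strongest could discard the winner, because a potent ligand fused to its receptor may barely signal while a weak one sustains growth.

After removing cytokine, divide each barcode's day-five frequency by its day-one frequency. Retest the leaders separately for survival, division and activation of untransduced neighbors, since pooled cells can stimulate one another. Such reversals rest on limited evidence, so retain strong variants and let persistence determine the order.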